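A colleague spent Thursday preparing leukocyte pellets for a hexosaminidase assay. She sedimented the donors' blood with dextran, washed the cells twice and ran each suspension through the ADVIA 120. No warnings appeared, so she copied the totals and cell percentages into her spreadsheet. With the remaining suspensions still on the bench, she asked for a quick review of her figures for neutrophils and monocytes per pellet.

Most people would trust an unflagged printout, as she did. However, even gentle dextran treatment causes neutrophils to lose myeloperoxidase, the enzyme this instrument uses to identify them. Some land in the monocyte gate, making her monocyte figures too high and her neutrophil figures too low.

She can keep the totals from the baso channel, because its nuclear readings are unaffected. She should now stain cytospins of the leftover cells, or run lineage-marker flow cytometry for better monocyte precision, and multiply those fractions by the total cells in each pellet.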